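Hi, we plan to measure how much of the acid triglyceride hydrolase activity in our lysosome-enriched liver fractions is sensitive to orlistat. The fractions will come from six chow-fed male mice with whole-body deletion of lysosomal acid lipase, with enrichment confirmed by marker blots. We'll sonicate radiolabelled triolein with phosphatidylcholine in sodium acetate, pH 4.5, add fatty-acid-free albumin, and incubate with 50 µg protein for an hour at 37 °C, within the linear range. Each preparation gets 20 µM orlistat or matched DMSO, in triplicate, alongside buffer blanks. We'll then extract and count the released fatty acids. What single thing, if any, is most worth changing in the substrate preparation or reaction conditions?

Without lysosomal acid lipase, I am looking at residual activity, so my first concern is a signal too close to background. But the assay is stated to be in its linear range, which implies measurable turnover, and buffer blanks account for free fatty acid in the tracer and spontaneous hydrolysis. Adding detergent or anionic lipid might suit the missing enzyme, but I have no reason to think it would suit those remaining. Phosphatidylcholine-stabilized triolein with albumin as acceptor is a sensible general substrate.

The more specific problem is that these livers store cholesteryl ester and triglyceride in their lysosomes, even on chow. The fractions could carry enough unlabelled lipid to dilute the tracer and lower the apparent activity. That would seriously confound a comparison with wild type. Here, though, each preparation is compared with itself, and the orlistat and DMSO tubes receive the same endogenous lipid. Dilution should therefore largely cancel in the proportion inhibited, while stripping out the lipid could damage the enzymes I want to measure.

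Could that lipid, together with albumin, sequester orlistat and make sensitive activity look resistant? It will lower the free aqueous concentration. However, orlistat acts covalently and works at lipid interfaces, and 20 µM is far above what sensitive lipases generally require. I would expect inhibition to develop early in the hour, leaving at most a modest underestimate.

Enrichment also leaves room for enzymes from other compartments. Working at pH 4.5 suppresses much neutral lipase activity, and whatever persists is still acid hydrolase activity in these fractions, which is the quantity being asked about. No assignment to a particular enzyme is needed.

I see little risk that the substrate or reaction conditions would materially distort this paired comparison. I would run it unchanged and express the result as the percentage of blank-corrected activity inhibited for each of the six mice.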